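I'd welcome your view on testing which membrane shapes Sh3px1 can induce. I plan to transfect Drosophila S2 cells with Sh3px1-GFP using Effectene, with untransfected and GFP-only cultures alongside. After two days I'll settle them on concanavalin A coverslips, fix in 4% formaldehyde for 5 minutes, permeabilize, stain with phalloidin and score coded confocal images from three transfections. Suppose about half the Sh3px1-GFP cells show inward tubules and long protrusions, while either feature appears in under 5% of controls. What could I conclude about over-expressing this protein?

Let's follow a cell from transfection to the score sheet. It receives Effectene, makes protein for two days and spreads on concanavalin A. Could that alone produce these shapes? S2 cells do make occasional processes, but our controls share the handling and come in below 5%. We would need about ten times that background to explain the result. Other membrane-bending proteins might produce similar shapes, but that wouldn't undermine the finding that this one does.

Next we fix, permeabilize and wash. We could lose poorly attached cells or break delicate tubules, but those losses would mostly lower our count. They are unlikely to create long structures in half the cells of one condition.

Then we image, and we should ask whether the fusion merely lights up structures that were already there. For protrusions, phalloidin gives us the same view in every culture, so that explanation fails. For inward tubules, soluble GFP is a poorer comparison because it doesn't mark membranes. Still, conspicuous tubules are what we would expect from an abundant PX-BAR protein, and accompanying protrusions independently show that cell shape has changed. An independent membrane stain would sharpen the tubule baseline and help establish whether they connect to the surface.

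So we can conclude that over-expressed Sh3px1-GFP promotes both inward tubules and long protrusions in S2 cells, in about half the expressing cells under these conditions. That establishes what surplus protein can do, while leaving open whether it bends membrane outward directly or acts through actin, and what it does at native levels.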